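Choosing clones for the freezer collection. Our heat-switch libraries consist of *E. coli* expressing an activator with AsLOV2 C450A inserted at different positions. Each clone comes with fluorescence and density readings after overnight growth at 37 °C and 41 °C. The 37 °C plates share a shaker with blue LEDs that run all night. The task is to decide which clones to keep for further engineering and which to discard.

1. Discard nothing yet. Despite C450A, about 6 W/m² of blue light for 16 hours can turn hybrids off, making good switches look dead.
2. Regrow the clones in darkness at both temperatures, because the mutation should be trusted only for brief handling light.
3. Divide fluorescence by density, then divide the 37 °C value by the 41 °C value. Use only dark cultures, since illumination could shrink this ratio roughly tenfold or more.
4. Keep clones with high ratios and strong 37 °C output, because a useful switch needs both.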